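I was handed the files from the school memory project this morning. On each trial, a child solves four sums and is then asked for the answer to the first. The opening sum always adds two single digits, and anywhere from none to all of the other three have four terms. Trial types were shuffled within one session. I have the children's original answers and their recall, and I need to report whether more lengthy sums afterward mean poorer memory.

Children tend to recall an answer less well when its own sum took several steps. That can hide forgetting if the longer delays fall mostly to short-sum answers, as happens with a fixed mix of lengths. Here, though, every tested answer comes from a single-step sum, so own length cannot differ between delays.

I can use the ordinary comparison. I'll score against each child's original answer and fit logit(P correct) = child intercept + d × later long sums. A negative d will indicate forgetting from time and interference combined.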